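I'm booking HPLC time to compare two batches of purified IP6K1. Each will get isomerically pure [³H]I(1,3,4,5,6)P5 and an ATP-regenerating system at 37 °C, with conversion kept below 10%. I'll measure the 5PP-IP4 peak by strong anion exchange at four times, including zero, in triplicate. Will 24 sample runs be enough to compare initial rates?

Substrate exhaustion is the usual worry with rates, but your low conversion takes care of it. A subtler matter is that you will credit every count at one retention time to one product. That overstates the product whenever the sample holds another labeled species that travels with it.

Cell extracts probably do. Removing all IP6 kinases greatly shrinks their 5PP-IP4 peak but leaves an unidentified remnant, while an earlier IP5 isomer rises and must be integrated apart. Those extra compounds, though, come from a cell spreading label through its whole inositol metabolism. Your tube has one pure labeled substrate and a purified kinase, so that source is absent.

Book the 24 runs, plus your routine standard. Integrate the product peak normally, express it as a fraction of recovered counts, and fit a slope for each replicate. Then compare the batches per microgram of enzyme.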